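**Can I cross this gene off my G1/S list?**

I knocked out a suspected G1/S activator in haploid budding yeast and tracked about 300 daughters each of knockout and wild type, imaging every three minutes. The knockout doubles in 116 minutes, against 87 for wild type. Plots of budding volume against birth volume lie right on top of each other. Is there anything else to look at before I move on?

**Best answer:** Compare minutes from birth to budding among daughters born the same size. Make ten bins over the shared birth sizes, take knockout minus wild-type median duration in each, and average them, using wild-type replicates to gauge noise.

At your doubling times, slow growth alone should barely alter that wait and should give smaller budding cells. Log volume gain is growth rate multiplied by time, so equal gain at three quarters of the rate suggests a G1 about a third longer. Your overlapping plots may be hiding the very delay you expected.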